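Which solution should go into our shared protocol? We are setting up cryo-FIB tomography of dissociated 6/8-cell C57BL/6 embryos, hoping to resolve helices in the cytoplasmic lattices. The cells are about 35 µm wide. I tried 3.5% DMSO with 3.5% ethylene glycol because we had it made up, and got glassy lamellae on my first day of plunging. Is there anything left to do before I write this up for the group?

Yes, go lower until it fails. A first success gives you only an upper limit on what the cells need, and unnecessary cryoprotectant makes particles fainter and harder to align, however good the ice looks.

For blastomeres like yours, expect reliable vitrification at 2.33% of each and residual crystals at 1.75%. Freeze both, allowing three minutes at 1.75% and then three at the final strength, and avoid clumps. Inspect lamellae from several grids, since freezers differ. Write down the weakest solution that works consistently, and retest before using it on bigger cells.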